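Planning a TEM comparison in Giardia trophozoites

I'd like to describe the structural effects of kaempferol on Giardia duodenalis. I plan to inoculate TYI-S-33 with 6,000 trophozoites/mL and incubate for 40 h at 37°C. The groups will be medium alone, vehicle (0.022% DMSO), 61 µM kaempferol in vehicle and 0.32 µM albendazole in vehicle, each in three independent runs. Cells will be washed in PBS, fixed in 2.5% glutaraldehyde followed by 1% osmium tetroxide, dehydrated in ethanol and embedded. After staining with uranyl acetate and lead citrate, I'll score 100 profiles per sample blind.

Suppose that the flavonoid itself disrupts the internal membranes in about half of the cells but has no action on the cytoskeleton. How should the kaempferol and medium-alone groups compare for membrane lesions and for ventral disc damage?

Because the kaempferol group also receives DMSO, a comparison with medium alone includes any solvent effect. However, 0.022% is only about 3 mM, several times below the 0.1% routinely tolerated in culture and far below the percent-level concentrations that disturb membranes. Even over 40 h, it should leave the ultrastructure unchanged, and your vehicle group will check this directly. Fixation and embedding artefacts are shared across groups and should contribute a similar low background to each.

A lesion affecting half the cells will be easy to detect with 100 blindly scored profiles in each of three runs. Sampling error is roughly five percentage points per sample, and the score may fall somewhat below half because a thin section can miss a local lesion. Disc damage is expected with albendazole, which targets tubulin.

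Kaempferol should therefore give clearly more internal membrane lesions than medium alone, in up to roughly half of the profiles, while ventral disc damage stays at the same low background in both groups.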